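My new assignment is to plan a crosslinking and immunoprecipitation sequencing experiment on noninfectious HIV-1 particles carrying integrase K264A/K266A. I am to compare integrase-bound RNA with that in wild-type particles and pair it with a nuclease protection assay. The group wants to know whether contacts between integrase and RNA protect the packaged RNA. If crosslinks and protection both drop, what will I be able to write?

Sequencing will show me RNA contacts, but a missing protein would leave no reads to count. I have a particular protein to worry about. INI1 and TAR RNA require overlapping parts of the integrase C-terminal domain, and K264A/K266A costs the isolated domain about as much of one interaction as the other, as does R269A/K273A. Perhaps acidic INI1 residues occupy the contacts that RNA phosphates use, or perhaps the substitutions upset the fold. I can't simply carry that equal loss over to genomic RNA in particles, but I have no grounds for calling the mutant selective there either.

So I need an INI1 pull-down before I make libraries. I'll use full-length K264A/K266A alongside the same amounts of wild type, W235F and W235E, with three replicates and input below saturation. W235F keeps both interactions, while W235E will show me what failure looks like. A LEDGF blot would be false comfort, given that even W235E binds LEDGF well.

If my mutant comes out near wild type and W235E fails, I'll immunoblot the particles to confirm that they incorporate INI1. If it comes out low, I have two losses to account for.

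To compare those losses, I can put the isolated domain through parallel Alpha assays with TAR and INI1. I'll order INI1 183–304, since 183–265 binds poorly. Both assays get 100 mM NaCl, as 500 mM would weaken TAR binding alone and skew the comparison.

What I really want is a mutant that drops RNA and holds on to INI1. I'll screen a few candidates, though success is hardly assured. Short of that or some independent evidence, fewer crosslinks and less protection will let me write only that this region matters for protection. I'm scheduling the pull-down first and holding the sequencing order until I have read it.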